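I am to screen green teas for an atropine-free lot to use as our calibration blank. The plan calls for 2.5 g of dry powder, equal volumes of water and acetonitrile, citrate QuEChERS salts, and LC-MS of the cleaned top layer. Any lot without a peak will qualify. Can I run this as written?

I would be judging the whole sample from one fraction, and separations shortchange whatever prefers the other. Bead cleanup of DNA does this: with too little isopropanol, short strands stay in the waste liquid and seem never to have been there.

My waste is the water layer. Atropine is charged at citrate pH, which probably explains why hydration markedly cuts its signal in spiked tea. I could approve a contaminated blank.

I'll start with 20 mL of acetonitrile alone, shake for 30 minutes, and then add 1.6 g of salts. Since native alkaloid may extract less readily than spikes, I'll check contaminated reference material against acidified aqueous methanol. Water returns to my QuEChERS only if my own comparison of raw areas supports it.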